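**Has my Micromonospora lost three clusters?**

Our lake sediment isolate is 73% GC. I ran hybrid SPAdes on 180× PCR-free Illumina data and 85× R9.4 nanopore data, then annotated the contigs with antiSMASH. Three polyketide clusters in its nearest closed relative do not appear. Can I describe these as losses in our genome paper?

**Best answer**

Not yet. Hybrid SPAdes builds its graph from Illumina reads and uses nanopore reads mainly to find paths through it. At your GC content, whole clusters can be poorly represented in that graph, even with a deep PCR-free library. They can then stay missing although your long reads contain them.

Give the nanopore reads their own assembly in Canu. Polish it with Pilon and your Illumina data, since R9.4 indels disrupt gene prediction. Align the result to your SPAdes contigs, setting aside contaminants and duplicated ends. Extra sequence with ordinary nanopore depth and little Illumina depth suggests library bias.

Annotate both versions and match clusters by nucleotide alignment, because frameshifts can hide protein matches. Then map raw nanopore reads to the relative. Coverage throughout a cluster indicates presence, while no cluster-specific coverage, ideally with reads joining its flanks, supports absence.

Some labs obtain nearly complete hybrids, so let this comparison decide for your strain. Unless the Canu assembly and raw reads both support absence, write "not detected in the hybrid SPAdes assembly."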